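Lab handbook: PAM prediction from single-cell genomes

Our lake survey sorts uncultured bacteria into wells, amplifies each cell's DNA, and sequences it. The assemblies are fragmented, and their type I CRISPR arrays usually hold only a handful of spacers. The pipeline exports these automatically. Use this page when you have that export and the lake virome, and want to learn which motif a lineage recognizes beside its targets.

1. Pool each lineage's arrays by repeat family and orient them against a characterized relative, because software can reverse them.
2. Before any search, tabulate base frequencies inward from both ends of the distinct spacers. With few repeats to compare, a finder can leave repeat bases in every spacer. Matching calls across cells prove little, since the error can recur.
3. Reassign any run of several nearly invariant terminal bases to the adjacent repeat, stopping where diversity resumes. Left in place, four such bases add about three mismatches to true targets and, at the 5′ end, swallow the PAM. Keep a lone conserved base, which may reflect acquisition bias.
4. Verify that the internal repeats agree, because outer copies are often degenerate.
5. Search the virome with arrays excluded, so that hits represent targets. Count mismatches over whole spacers, then plot nonredundant ten-base flanks from the spacer-matching strand.
6. Require an immediately adjacent 5′ motif supported by several spacers, since one spacer can mislead. Label it provisional until interference is tested.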